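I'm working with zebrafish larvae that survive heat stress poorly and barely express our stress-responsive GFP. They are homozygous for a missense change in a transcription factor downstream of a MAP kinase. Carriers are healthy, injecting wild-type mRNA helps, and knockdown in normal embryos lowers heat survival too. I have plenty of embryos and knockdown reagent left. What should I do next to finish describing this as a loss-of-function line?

Knock the factor down in the homozygous mutants and see whether GFP returns. Include wild-type siblings and control injections, and verify depletion, or an unchanged signal tells you nothing. Restored GFP means the mutant protein actively suppresses expression, even if survival improves only to a null's level. Your current results cannot exclude this, because a factor trapped as a repressor can be recessive, rescuable and harmful to survival, just like a missing one. Hold off on the label, and establish normal function by measuring endogenous targets in nulls and wild type before and after heating.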